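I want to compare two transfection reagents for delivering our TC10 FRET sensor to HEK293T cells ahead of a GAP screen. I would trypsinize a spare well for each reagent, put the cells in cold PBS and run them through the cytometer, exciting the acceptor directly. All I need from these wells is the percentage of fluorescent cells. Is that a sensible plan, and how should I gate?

When you excite the acceptor directly, it fluoresces without needing energy from the donor. A cell therefore lights up because it contains the sensor, whether the TC10 in that sensor is on or off.

Harvesting becomes a concern when you excite the donor and use the acceptor/donor ratio to measure activity. In HEK293T cells, wild-type TC10 sensor reads close to fully active in fixed monolayers and at baseline in starved, trypsinized, chilled suspensions, where a GAP could push it no lower. Your count never uses that ratio, so a shift in activity won't turn a positive cell into a negative one.

Harvest both wells in the same way, along with an untransfected well. Gate on intact cells by scatter, exclude doublets and use the untransfected sample to set the boundary in the acceptor channel. Keep the instrument settings constant. For each reagent, divide acceptor-positive single cells by all single cells and multiply by 100.

Go ahead and trypsinize the spare wells, and choose your reagent from those percentages.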